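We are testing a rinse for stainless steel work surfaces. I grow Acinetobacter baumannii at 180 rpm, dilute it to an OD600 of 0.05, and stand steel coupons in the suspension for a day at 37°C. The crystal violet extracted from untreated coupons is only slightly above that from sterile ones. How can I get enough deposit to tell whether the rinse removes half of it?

I would test the starter conditions first. On glass, this organism builds much more biofilm when its starter has grown without shaking, even though the inoculum OD is identical. Your dilution therefore standardizes density while leaving an important variable in place. The same benefit has not been established on steel, so run a pilot.

1. Prepare at least three independent pairs of starters in low-salt LB, using identical vessels and volumes.
2. Keep one of each pair still and shake the other, both for about 24 hours at 37°C.
3. Mix at harvest and dilute each straight to OD600 0.05.
4. Incubate upright steel coupons and glass coverslips for 24 hours at 37°C, with sterile blanks for both materials.
5. Stain, extract, and subtract the matching blank. Divide the static signal by the shaken signal for each material.

The glass shows whether your strain responds at all. If steel also improves, and the scatter is well below half the untreated signal, use static starters for every rinse and control coupon.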